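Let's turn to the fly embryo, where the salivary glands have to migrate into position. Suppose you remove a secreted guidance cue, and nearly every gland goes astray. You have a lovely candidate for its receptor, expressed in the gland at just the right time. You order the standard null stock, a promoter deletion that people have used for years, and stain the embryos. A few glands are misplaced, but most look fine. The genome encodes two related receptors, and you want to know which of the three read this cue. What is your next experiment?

Score a verified protein null of your first candidate before you touch its relatives. That promoter deletion leaves the coding sequence intact, and a trickle of receptor may steer most glands correctly. So blot mutant embryos beside wild type. If doubt remains, delete the coding region, confirm that the protein is gone, and score the new line alongside the old allele, the cue null and wild type. If it matches the cue null, you have no gap left for another receptor to explain. If it stays milder, build your double mutants, using the new allele.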